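A flow cytometry gate is meant to separate cell types by their surface proteins. To count natural killer cells, you exclude anything carrying the T cell protein CD3. But killer cells cultured with activated T cells pick up CD3, and vanish from your count. Once a marker can pass between cell types, it stops guaranteeing identity.

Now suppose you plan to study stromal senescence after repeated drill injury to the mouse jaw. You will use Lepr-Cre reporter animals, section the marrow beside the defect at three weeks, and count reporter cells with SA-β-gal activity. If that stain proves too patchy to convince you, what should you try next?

Ask first whether your identifying marker can reach another cell type. CD3 gets there by contact, and this reporter gets there by inheritance, when stroma turns into fat. The killer cells were wrongly excluded, whereas adipocytes would be wrongly included, inflating stromal senescence. After repeated marrow ablation, they carry most of the lineage's SA-β-gal and p16. The jaw may hold less fat, so there we can only suspect it.

Switching to p16 alone leaves that question open, as does qPCR after sorting, which loses most mature adipocytes. Instead, pair p16 with perilipin and LepR antibodies, and follow each positive nucleus through a z-stack. Count adipocytes and perilipin-negative, LepR-positive stroma separately in every animal. Then test whether the proportion positive within stroma exceeds that in controls.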